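A rule written for typical cases can erase a class of real ones. In RNA sequencing of single nuclei, profiles rich in mitochondrial RNA are routinely discarded as damaged. Yet dying tumour regions produce such profiles naturally, so the cutoff removes real cancer cells. What survives looks reassuringly ordinary because the exceptions were never examined.

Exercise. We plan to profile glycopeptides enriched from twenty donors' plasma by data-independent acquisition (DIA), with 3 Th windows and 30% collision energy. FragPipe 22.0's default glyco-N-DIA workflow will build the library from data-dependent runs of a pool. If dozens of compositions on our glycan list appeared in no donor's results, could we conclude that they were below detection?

Solution. Candidates pass through a selection step before measurement, and anything that step consistently refuses will look absent. Library export corresponds to the mitochondrial cutoff, and glycans without identifiers in the UniMod database correspond to the discarded nuclei. This workflow drops them even when confidently identified, which can cost nearly half the identifications. The missing compositions might be readily detectable.

Unlike the cutoff, this filter has no number to loosen, and adding runs or glycans leaves it intact. Compare peptide-glycan pairs before and after export, checking vanished compositions against the builder's UniMod table. Then assess coverage by searching the DIA files directly in Byonic, with MS1-derived precursors and a 1% false discovery rate. Prefer this to DIA-Umpire, which finds roughly a quarter as much, or MSFragger's data-dependent mode, which nearly fails on these files.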